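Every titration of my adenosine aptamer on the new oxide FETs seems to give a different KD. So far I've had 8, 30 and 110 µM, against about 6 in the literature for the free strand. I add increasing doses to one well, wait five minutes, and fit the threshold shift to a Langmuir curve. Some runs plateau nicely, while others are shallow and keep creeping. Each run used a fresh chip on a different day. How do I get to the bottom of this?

I suspect you are fitting drift or unfinished responses along with binding. In a cumulative titration, time and dose rise together, so creep stretches the curve and inflates KD. Your runs with true plateaus are the most credible, although tethering can shift affinity from 6 µM.

On one chip, first run a full series of buffer-only additions, then add 30 µM adenosine and watch for 30 minutes.

- If the blanks creep, suspect oxide hydration, bias stress or the reference electrode. Presoak for several hours, cover the well, use a proper Ag/AgCl reference and apply bias only during brief, identical sweeps. Subtract a scrambled-aptamer channel.
- If only adenosine creeps, suspect mixing or slow surface equilibration, since this binding is normally fast. Exchange the well with premixed solutions and read once the slope returns to baseline. If the scrambled channel also responds, improve passivation.
- If both settle but chips disagree, suspect aptamer coverage or folding. Coat chips together, try a lower density, and fix magnesium, pH and temperature.

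Then titrate three chips on one day and repeat on another to separate chip from day effects. Cover 0.3 µM to 1 mM in threefold steps, finishing with a wash and a repeated middle dose.

Fit only curves that saturate, since KD and amplitude otherwise trade off. If a stable curve remains shallow, use a Hill fit and report the apparent midpoint.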